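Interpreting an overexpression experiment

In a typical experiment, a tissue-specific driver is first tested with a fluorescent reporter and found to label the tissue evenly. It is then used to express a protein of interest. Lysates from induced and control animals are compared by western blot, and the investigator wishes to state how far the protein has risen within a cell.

Uniform reporter expression does not guarantee that another protein accumulates uniformly, and a blot cannot distinguish widespread induction from a few strongly responding cells. First immunostain the protein itself in matched induced and control tissue, counting all cells with a nuclear dye. If they rise together, the bulk ratio, B, applies per cell. Otherwise, measure the fraction, f, exceeding a control-based threshold. For similar cells with unchanged nonresponders, the responders' ratio is 1 + (B − 1)/f. Without staining, report B only as a tissue average.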